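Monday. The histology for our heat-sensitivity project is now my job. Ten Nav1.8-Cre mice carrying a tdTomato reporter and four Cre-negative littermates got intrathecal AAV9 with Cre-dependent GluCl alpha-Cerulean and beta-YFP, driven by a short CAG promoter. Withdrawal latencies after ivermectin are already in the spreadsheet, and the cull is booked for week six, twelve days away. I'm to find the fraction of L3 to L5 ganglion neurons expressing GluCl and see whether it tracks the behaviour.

A neuron transduced this way can contain readily detectable transgene mRNA while carrying too little tagged protein to score, even with an antibody. Perhaps a membrane fusion just never piles up as soluble GFP does. If I used anti-GFP, I'd risk drawing an arbitrary line through a smear of dim cells, missing positives and washing out the correlation I'm after. So RNAscope will be my main readout.

That means ordering today: the kit, positive and negative control probes, and the eGFP probe. It should bind both Cerulean and YFP transcripts, though I must check our plasmid maps for recoding.

At the cull I'll take spinal cord as well as ganglia, fix them and cryosection with RNase-free tools. Slides get hydrogen peroxide and protease, followed by two hours of hybridisation at 40°C. Matching sections go through with each control probe, the positive one telling me whether the RNA survived. After amplification I'll develop with a far-red tyramide, since Fast Red would clash with tdTomato, and costain for NeuN.

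The cutoff matters most, so I'm fixing it before seeing any images. With the microscope settings unchanged throughout, I'll outline neurons and measure probe intensity in each. A cell counts if it beats the negative-probe mean by more than two standard deviations. Each mouse's value is positives over neurons scored, from no fewer than about 300, and that is what I'll plot against the latency change.

The negative probe says nothing about Cre dependence. For that I need the four littermates, which fortunately received virus; uninjected ones would have had nothing to leak. I'll score them identically. I also want to see that positives in the Cre mice are mostly small to medium and tdTomato-labelled, and whether the cord shows any signal.

My axis label will read "neurons with mRNA for either subunit", because I can't separate the tags or claim functional channels.

I don't actually know how badly antibodies would undercount, as the evidence is a single group's qualitative observation. I'll save neighbouring sections for anti-GFP and see whether it gives clean positives and the same answer.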